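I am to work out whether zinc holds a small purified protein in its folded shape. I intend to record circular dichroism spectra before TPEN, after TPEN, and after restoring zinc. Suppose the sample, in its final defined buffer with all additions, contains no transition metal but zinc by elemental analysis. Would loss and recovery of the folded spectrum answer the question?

I would hesitate over this design in a cell or a crude extract. TPEN binds copper and manganese too, and loading it with zinc blocks its capture of copper in buffer, so reversal can point to the wrong metal. That requires another metal to be present. My sample has only zinc, which makes the usual reading sound and leaves PSP-2 or any other copper chelator with no job to do.

I will record the starting spectrum, add TPEN in excess over the measured zinc, and wait until the signal settles. Then I will add enough zinc to fill both the chelator and the protein, and record again. Each spectrum needs a matched blank and a correction for dilution. TPEN absorbs ultraviolet light, so I will use a short path length and stay within the wavelengths where the detector gets enough signal. A vehicle-treated portion will show any drift.

If the folded spectrum disappears with TPEN and returns with zinc, I will conclude that zinc stabilizes the fold.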